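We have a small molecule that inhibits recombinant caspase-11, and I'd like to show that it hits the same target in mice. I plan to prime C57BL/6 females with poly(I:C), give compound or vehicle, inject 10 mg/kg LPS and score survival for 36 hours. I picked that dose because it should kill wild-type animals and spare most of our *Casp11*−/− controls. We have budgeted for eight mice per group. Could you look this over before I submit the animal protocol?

First, find an LPS dose that primed *Tlr4*−/− mice cannot withstand. At 10 mg/kg, death can require both TLR4 and caspase-11 despite priming, so a TLR4 blocker could give exactly the rescue you expect.

1. Give wild-type, *Tlr4*−/− and *Casp11*−/− mice 10 mg/kg poly(I:C) intraperitoneally. Seven hours later, inject ultrapure O111:B4 LPS in PBS by the same route, piloting around 25 mg/kg. That figure rests on one colony, so check it with your mice and lot.
2. Take the lowest dose that reliably brings *Tlr4*−/− mice to humane endpoints, provided *Casp11*−/− mice keep an advantage. If none qualifies, survival cannot isolate caspase-11.
3. Monitor temperature and survival beyond 48 hours, because mice lacking TLR4 decline later.
4. Expect only about a quarter of *Casp11*−/− mice to survive, and resist lowering the dose. A selective inhibitor will at best match them, so you may need 25–30 mice per group. Size a log-rank comparison from your pilot.
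5. Test compound against vehicle in both wild-type and *Tlr4*−/− mice. Protection without TLR4 is the key result, although you still need your enzyme data because downstream inhibitors could also protect.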